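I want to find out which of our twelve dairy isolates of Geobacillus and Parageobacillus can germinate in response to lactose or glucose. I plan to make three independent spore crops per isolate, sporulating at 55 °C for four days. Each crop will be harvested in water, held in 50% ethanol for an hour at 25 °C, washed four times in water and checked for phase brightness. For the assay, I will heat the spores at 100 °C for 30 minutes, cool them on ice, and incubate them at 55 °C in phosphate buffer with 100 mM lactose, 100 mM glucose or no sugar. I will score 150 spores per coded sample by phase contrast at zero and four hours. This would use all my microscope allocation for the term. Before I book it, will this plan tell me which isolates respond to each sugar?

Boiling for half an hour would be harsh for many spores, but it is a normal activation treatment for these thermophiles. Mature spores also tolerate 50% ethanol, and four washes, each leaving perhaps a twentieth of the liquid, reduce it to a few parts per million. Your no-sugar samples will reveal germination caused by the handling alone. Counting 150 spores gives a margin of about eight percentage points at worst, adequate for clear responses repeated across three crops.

None of those checks would show that the preparation had silenced a real response. Experiments on Geobacillus and Parageobacillus indicate that this can happen when ethanol-treated spores are then boiled. Each treatment activates them by itself, yet in that order they can reduce germination in glucose or lactose to a few percent at most. Washing does not prevent it, so no calculation of residual ethanol would predict it. The evidence comes from only a few strains and the cause is unresolved, but you risk spending the term on false negatives that look just like your no-sugar controls.

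I would not book the plan as written. Leave out the ethanol, wash the crops only in water, then heat at 100 °C for 30 minutes and cool on ice. First try a couple of isolates with no treatment, ethanol alone, heat alone and ethanol followed by heat, reading the drop in optical density at 55 °C with and without 100 mM glucose. That costs no microscope time and will show whether your strains share the problem. If the heat-only portions respond, go ahead with the full screen on water-washed spores.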